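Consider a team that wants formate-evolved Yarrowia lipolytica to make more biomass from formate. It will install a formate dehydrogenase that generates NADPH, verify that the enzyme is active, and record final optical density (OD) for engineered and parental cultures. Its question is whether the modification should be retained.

Question 1. Why would matching ODs be insufficient grounds for rejection?

Answer. Oxidative stress can cover up the advantage. For one such enzyme in one lineage, growing sparsely on 300 mM formate, an antioxidant about doubles the engineered strain's OD while the parent gains nothing.

Question 2. What should the team run?

Answer. It should culture the parent and a minimum of three independent clones, replicated, with and without 10 mg/L butylated hydroxytoluene (BHT), keeping the acetone carrier equal. Since some labs see reactive oxygen species (ROS) fall with added NADPH and others see a rise, it should also check its own cells. Thirty minutes in 20 µM dichlorofluorescin diacetate, followed by fluorescence per OD at 485/535 nm, shows whether ROS shifts, though not why.

Question 3. Which outcome rescues the modification?

Answer. The clones must outgrow the parent in BHT, with the clone-to-parent ratio rising by more than replicate spread. If they win only there, the team should retain it, overexpress SOD3 or GSR1, restain the combined strains, and verify dry weight per formate consumed.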